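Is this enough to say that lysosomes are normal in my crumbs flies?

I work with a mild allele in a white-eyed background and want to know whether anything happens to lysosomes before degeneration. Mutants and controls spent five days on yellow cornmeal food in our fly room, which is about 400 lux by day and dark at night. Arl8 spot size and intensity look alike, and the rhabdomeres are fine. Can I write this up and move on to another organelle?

Calling the lysosomes normal could mistake an unchallenged retina for an unaffected one. This defect needs light and dietary vitamin A, and your room may be too dim to bring it out. Look at your controls. Do their Arl8 spots form rows along the photoreceptors? Even that normal arrangement is only dependable with bright days.

Repeat with a lamp and timer delivering 2,100–2,500 lux at the vials for 12 hours daily. Keep the flies at 25°C with carotenoids in their food, and dissect on day five, halfway through the light period. Once you see control rows and intact mutant rhabdomeres, compare the spots. Expect larger, brighter ones in mutants, an increase that should vanish in siblings kept in darkness.

Don't leave the lamp on overnight, because controls then form clusters and the contrast disappears. With dark nights, this mutant remains intact for ten days.

The recipe comes from a single lab and allele, and the lowest effective brightness is unknown, so pilot your lamps. Recalibrate for other mutants too, as some suffer rhabdomere damage under gentler cycles.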